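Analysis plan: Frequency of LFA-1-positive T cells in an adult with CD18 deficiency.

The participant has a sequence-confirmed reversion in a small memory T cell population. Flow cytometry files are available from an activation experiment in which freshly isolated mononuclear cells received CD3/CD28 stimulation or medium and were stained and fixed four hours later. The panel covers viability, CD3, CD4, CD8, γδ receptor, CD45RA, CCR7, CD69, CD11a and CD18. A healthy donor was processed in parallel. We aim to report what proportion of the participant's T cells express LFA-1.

Rationale. Stimulated samples can understate reversion when they have been expanded for days or weeks, because deficient T cells multiply while revertant memory cells may not. These samples were fixed at four hours, well before resting T cells complete a first division. Neither population has had time to outgrow the other, so we will count positive cells in the existing files in the ordinary way. No growth adjustment or new blood draw is needed.

Procedure.

1. We will check compensation and acquisition stability, then select single, live, CD3-positive lymphocytes. The CD3 gate will be inspected in each condition, since stimulation can reduce its staining.

2. We will define LFA-1-positive events by joint CD11a and CD18 staining. The participant's main negative population will guide the lower boundary, and the healthy donor will confirm that both antibodies worked.

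3. We will divide positive events by all live T cell events in each file. The medium sample will supply the primary estimate, and the stimulated sample will be reported beside it.

4. We will give event counts and a 95% binomial confidence interval for each proportion. About 400 positive events give a relative counting error near 5%, and estimates based on very few events will be marked as imprecise.

5. We will repeat the calculation within CD4, CD8 and γδ T cells and within naive and memory subsets, using the medium sample to assign phenotypes.

6. We will display the gates for both donors so that readers can judge how well the positive population separates from background.

Reporting. The result will be presented as the frequency of LFA-1-positive cells among circulating T cells on the sampling date. The denominator will be stated explicitly, because the percentage among all mononuclear cells will be different.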